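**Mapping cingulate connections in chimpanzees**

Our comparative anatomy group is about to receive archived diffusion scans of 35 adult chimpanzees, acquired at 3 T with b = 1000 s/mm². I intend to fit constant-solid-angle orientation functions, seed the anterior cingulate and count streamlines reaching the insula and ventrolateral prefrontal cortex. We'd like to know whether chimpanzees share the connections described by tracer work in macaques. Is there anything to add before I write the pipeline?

**Best answer:** Add a check before you read any low count as a species difference. In human 7 T data with this model, anterior–posterior orientations dominate deep frontal white matter and often prevent streamlines from reaching those targets. Neither that failure nor its remedy is established for chimpanzees at 3 T, so begin by seeing what your scans do.

Place a 5 mm diameter seed on the white matter surface at the anterior tip of the cingulate sulcus, and track with your normal constraints. Look for the ventrolateral prefrontal route and for the insular route through the extreme capsule. If both appear reliably, keep that result. Otherwise, try this first:

1. On the coronal slice through the sulcus tip, draw a horizontal line from the top of the orbitofrontal cortex to the cingulate surface. Raise a square on it, extend that equally forward and backward into a cube, and retain the white matter.
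2. Align the animals so that both voxels and orientations correspond. Order-6 functions sampled along 362 common directions are workable.
3. For every voxel v and direction d, calculate the standard deviation (SD) of the amplitude F across animals.
4. Inside the region, in each animal's native space, compute F′(v,d) = F(v,d) / SD(v,d). Put a floor under near-zero SDs and restore each voxel's original total amplitude.
5. Repeat the tracking with the same settings, probabilistically for densities and deterministically to view the paths.

Next, run a version in which you simply flatten the functions in that region. Compare counts in your two targets and in a lateral area that tracers show is weakly connected. Use the reweighting if it favors your targets more selectively. If flattening does equally well, try a sharper model.

Present any reweighted results beside the originals, and base the anatomical argument for these connections on the macaque tracing.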